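What else can move a score, dear student? Microscopists correlate two proteins' images to see whether they sit together. At super-resolution, a scarce protein gives sparse, noisy dots, which probably drag the correlation towards zero. A change in amount can then pass for a change in location.

Neuroscientists infer excitatory connections from how well one neuron's firing predicts another's activity. But predicting silence scores well too, so unconnected pairs that fire at opposing times crowd the top ranks. Both scores answer to something besides their target.

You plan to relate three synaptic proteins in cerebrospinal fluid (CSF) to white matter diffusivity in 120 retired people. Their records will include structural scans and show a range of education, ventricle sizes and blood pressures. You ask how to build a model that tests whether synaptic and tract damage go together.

Your volunteers also differ in something that could shift readings unaided, making some look sicker than they are. Like scarcity or opposed firing, ventricle size may intrude, but on both axes. Large ventricles may dilute proteins and raise diffusivity by mixing CSF into voxels, giving just the negative slope you expect.

That slope can outlast an anisotropy threshold and adjustment for white matter volume. Don't discard people as one discards neuron pairs, since enlargement can reflect real disease. Regress ventricular on intracranial volume, and fit each protein's model with and without the standardised residual. Report both coefficients, claiming independence from ventricular size only where the estimate holds.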